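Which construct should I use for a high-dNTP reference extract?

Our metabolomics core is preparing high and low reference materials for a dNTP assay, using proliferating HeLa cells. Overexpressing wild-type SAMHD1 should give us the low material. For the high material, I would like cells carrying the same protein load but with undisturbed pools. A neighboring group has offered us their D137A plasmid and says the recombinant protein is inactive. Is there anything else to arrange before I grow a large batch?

Ask for D207N instead. It disables the catalytic site, whereas D137A interferes with allosteric activation and tetramer formation. An activation defect can look complete in a tube and still allow substantial dNTP depletion in an overexpressing cell. With D137A, your high reference could turn out to be a medium one. The reason is unsettled, although high protein concentration, plentiful GTP or mixing with native subunits might contribute.

Not every lab sees the same behavior, so test your HeLa stock before scaling up. Run several independent transfections with empty vector, wild type, D207N and D137A, and blot to confirm similar expression. For each nucleotide, divide the mutant's drop from empty vector by the wild type's drop from empty vector. A ratio of zero means undisturbed pools, and one means depletion equal to wild type. I would expect D207N near zero and D137A partway to one, though I could not tell you how far.

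Confirm the ranking with a second dNTP method, then grow the D207N batch if its pools agree with empty vector.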